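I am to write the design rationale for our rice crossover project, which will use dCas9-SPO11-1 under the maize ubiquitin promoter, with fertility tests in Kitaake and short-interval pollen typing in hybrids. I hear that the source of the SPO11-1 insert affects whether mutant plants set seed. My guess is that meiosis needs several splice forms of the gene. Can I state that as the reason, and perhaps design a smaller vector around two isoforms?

I can state the effect. In Kitaake with this promoter, the genomic fusion makes spo11-1-1 plants almost fully fertile, and the cDNA fusion leaves them sterile. I cannot state my explanation as fact. A need for other splice forms is plausible, but the cDNA construct might simply yield too little protein. Whether other isoforms would work is unsettled, so a two-isoform vector would stake the project on a guess.

My sentence will be: "We will use genomic SPO11-1, which supports rescue where the cDNA fusion does not, possibly because of differences in splicing or protein abundance."

Outcomes aren't uniform across labs, so I'll confirm rescue in our homozygous nulls beside dCas9-only controls, and measure our own pollen background. False recombinants can rival real ones over short intervals. Every run will therefore include mixed parental pollen, and I'll subtract its frequency from both test and wild type before taking their ratio.

None of that depends on knowing the mechanism. I'm dropping the two-isoform design and cloning the genomic sequence.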